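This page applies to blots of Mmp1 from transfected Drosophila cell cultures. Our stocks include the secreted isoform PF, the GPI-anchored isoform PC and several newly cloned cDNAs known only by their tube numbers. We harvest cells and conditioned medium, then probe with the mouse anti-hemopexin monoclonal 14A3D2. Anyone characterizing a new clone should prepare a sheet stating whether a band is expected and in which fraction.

1. Translate the clone and match it by protein sequence, because names overcount proteins. PD, PF and PG are identical.
2. Align it with the whole immunogen, including the tail. The hemopexin label alone would wrongly predict a band for PJ.
3. Expect complete matches to react. For partial matches, look for the roughly 30 residues after the domain that PF and PC share and PJ lacks. They predict binding, though this epitope remains inferred without deletion or peptide competition.
4. Express a tagged version beside PF and empty vector, which provide positive and negative controls. Put tags upstream of any GPI signal so that processing spares them.
5. Apply 14A3D2 and rabbit anti-tag together, using separate fluorescence channels. Tag alone identifies an expressed, unrecognized protein. Verify it with a common-domain antibody.
6. Predict each fraction separately, because processing changes sizes. Secreted Mmp1 runs about 9 kDa below its cellular form, while anchored Mmp1 stays mostly in lysate. These expectations apply to tagged, overexpressed, immunoprecipitated protein, so check your own samples, as unconcentrated medium may give weaker bands.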